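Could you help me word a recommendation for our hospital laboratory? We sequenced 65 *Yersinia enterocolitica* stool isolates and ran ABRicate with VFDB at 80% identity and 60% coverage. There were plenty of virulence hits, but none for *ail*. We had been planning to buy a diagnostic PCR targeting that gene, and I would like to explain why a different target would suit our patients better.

Rejecting the PCR now could mean discarding a target your isolates actually carry. That screen can miss every *ail*-positive *Y. enterocolitica*, even while finding other virulence genes and *Y. pseudotuberculosis ail*, probably because its reference is too divergent.

First put a known *Y. enterocolitica* carrier through the same command. If it is missed, disregard your negatives. Then annotate all 65 assemblies with Bakta and confirm candidates by alignment to this species' own Ail, excluding OmpX. Base the purchase on those calls, and describe carriage as undetermined in the meantime.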